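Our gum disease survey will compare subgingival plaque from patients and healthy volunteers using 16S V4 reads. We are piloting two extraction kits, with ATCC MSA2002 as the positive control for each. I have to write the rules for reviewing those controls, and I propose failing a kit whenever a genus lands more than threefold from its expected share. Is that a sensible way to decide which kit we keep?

That rule could fail two serviceable kits. With one lot of MSA2002, and perhaps others, *Bacillus* is heavily overrepresented in V4 data across extraction methods and pipelines. It should be around 6%, yet some kits return upwards of 30%. The same methods keep the ZymoBiomics whole-cell mock within your threefold limit, though its Gram-positive genera tend to be low.

First, and most importantly, put that second supplier's mock into the pilot. Extract each mock in duplicate with both kits, and process all eight extracts alike.

Second, verify what you expect to see. Take the cell proportions from each lot certificate, weight them by 16S copies per genome and rescale them to total 100%.

Third, tabulate observed divided by expected for every genus, kit and mock. A departure seen with only one kit is evidence about that kit. A severe departure that both kits share on only one mock is a poor reason to reject either, or to retune lysis.

Fourth, trace any persistent *Bacillus* surplus. Using the extracts you already have, measure *Bacillus* and total 16S copies by calibrated qPCR with primers that lie outside V4. If the qPCR share is about right, repair library PCR or analysis before comparing kits. If it stays high with both, the surplus is already in the DNA. It could come from the vial or from a bias the kits share, and either way you should rank on Zymo.

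Fifth, investigate missing genera separately. Check *Cutibacterium* in particular, because ordinary V4 primers amplify it poorly and analysis can miss it entirely.

Finally, replace your proposed rule with this one: "Both mocks will determine our provisional choice for plaque. If both kits severely distort one mock in the same way, we will report that result and keep the kit that performs better on the other."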